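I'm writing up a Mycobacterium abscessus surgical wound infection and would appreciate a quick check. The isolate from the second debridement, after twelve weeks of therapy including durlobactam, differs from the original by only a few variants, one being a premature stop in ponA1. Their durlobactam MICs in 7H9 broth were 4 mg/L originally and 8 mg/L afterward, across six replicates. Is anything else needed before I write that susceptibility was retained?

Yes, retest both isolates on agar first. That stop codon should make you suspect resistance: laboratory strains without PonA1 can exceed 128 mg/L on agar yet read 4–8 mg/L in broth, however often you replicate.

Spot the pair side by side on 7H10 with doubling durlobactam concentrations up to at least 128 mg/L, and read after five days. If the second isolate's MIC is at least four times the first's, and this repeats independently, report reduced susceptibility of uncertain clinical significance. Until then, write that broth testing cannot exclude resistance.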